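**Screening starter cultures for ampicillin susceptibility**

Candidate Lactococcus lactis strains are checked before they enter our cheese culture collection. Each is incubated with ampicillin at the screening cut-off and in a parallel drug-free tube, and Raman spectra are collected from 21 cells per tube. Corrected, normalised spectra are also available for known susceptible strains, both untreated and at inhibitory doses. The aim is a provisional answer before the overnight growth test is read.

1. Calculate each cell's spectrum minus its strain's same-day control mean. This isolates the drug response.
2. Do not average these differences. Antibiotics can push cells opposite ways along one signature, leaving almost no net change.
3. Fit a radial-kernel support vector machine to the susceptible references, treated against untreated. Unlike a linear model, it recognises responders on both sides of normal.
4. Score candidate cells individually and provisionally pass strains where most respond, because even susceptible cultures contain unchanged cells.
5. Check votes and averages against overnight growth, since the evidence comes from E. coli only.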